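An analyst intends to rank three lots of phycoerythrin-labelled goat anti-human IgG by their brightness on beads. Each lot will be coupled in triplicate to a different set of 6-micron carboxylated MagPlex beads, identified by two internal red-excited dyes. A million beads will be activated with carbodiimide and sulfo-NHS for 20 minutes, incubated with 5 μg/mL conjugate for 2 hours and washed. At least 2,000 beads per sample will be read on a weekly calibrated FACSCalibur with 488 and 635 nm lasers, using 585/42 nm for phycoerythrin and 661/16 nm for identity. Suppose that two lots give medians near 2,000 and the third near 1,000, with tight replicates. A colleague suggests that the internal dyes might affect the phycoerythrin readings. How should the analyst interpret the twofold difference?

The 585/42 detector responds to light of roughly 564–606 nm emitted as a bead crosses the 488 nm beam. That includes phycoerythrin fluorescence and some background from the bead itself. Because each lot sits on a different bead set, any set-specific contribution would follow the lot exactly, and tight replicates would not expose it. The colleague's suggestion is therefore reasonable, but its size matters.

The classification dyes absorb mainly in the red and emit at still longer wavelengths. They are poorly excited at 488 nm, their emission lies outside the phycoerythrin filter, and the red laser interrogates the bead at a separate position. These beads are designed to carry a phycoerythrin reporter across all dye levels. To create the gap, backgrounds would have to differ by about 1,000 units, half the brighter signal. Without conjugate, the beads should instead all read low, probably a few per cent or less of a well-coated bead. Quenching is also unlikely to halve the signal, since energy transfer works over only a few nanometres, while nearly all the dye lies deep within the bead and the phycoerythrin sits outside it.

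A separate consideration is that the median reflects both the amount of conjugate attached and the fluorescence of each molecule. Less phycoerythrin per antibody, damaged fluorophore or competing amines in one formulation could each lower it. That limits the explanation of the difference, but all of these contribute to the brightness on beads being ranked.

Provided the medians are linear intensities collected at the same settings, the analyst should read the third lot as about half as bright on beads under this coupling procedure, with the other two effectively tied. The internal dyes are not a credible explanation for a twofold difference. Uncoupled beads from each set would readily document the small background, but subtracting it should leave the ranking unchanged.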